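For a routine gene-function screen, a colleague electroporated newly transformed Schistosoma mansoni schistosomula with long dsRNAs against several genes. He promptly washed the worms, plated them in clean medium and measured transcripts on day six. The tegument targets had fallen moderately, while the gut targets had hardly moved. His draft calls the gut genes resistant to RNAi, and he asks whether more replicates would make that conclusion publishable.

The wash could explain this entire pattern. At this stage, long dsRNA silences mostly while the worms sit in it, probably because the gut begins ingesting soon after transformation. After a pulse and an immediate wash, expect little or no gut knockdown and roughly half in the tegument. Soaking should remove over three quarters of either kind of transcript. Published electroporation protocols can conceal a soak, since 30 µg carried from a cuvette into 1 ml is a fully effective dose. More replicates would only measure poor delivery more precisely.

He should repeat the screen as follows.

1. Omit the pulse, and leave about 400 worms in 1 ml with 30 µg/ml of roughly 500 bp dsRNA for six days. Extra dsRNA is unlikely to help and can be toxic, so never exceed 90 µg/ml.
2. Culture in Basch Medium 169 with 5% serum, because most worms die within a week in RPMI.
3. Pilot every gene, allowing for only 40–75% knockdown outside the gut and tegument.
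4. Before retaining a pulse, compare soaking alone, pulsing then soaking, pulsing then washing, and pulsing before adding dsRNA. Give each an irrelevant-dsRNA control. The washed arm estimates the pulse's own effect.
5. Once delivery works, convert fractional knockdown k to d = −log2(1 − k) cycles. Use roughly 8(s/d)² + 2 independent batches for 80% power at two-sided 5% significance, where s is the standard deviation of paired ΔCt differences.
6. Put qPCR primers outside the dsRNA region, since template DNA can survive DNase and hide silencing. Measure untargeted transcripts and protein activity too, as silenced worms may look normal.

This advice rests on limited evidence, and other laboratories' results are mixed, so he should confirm it in his pilot. Delivery needs fresh testing for siRNA, older worms or pulses other than 125 V for 20 ms.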